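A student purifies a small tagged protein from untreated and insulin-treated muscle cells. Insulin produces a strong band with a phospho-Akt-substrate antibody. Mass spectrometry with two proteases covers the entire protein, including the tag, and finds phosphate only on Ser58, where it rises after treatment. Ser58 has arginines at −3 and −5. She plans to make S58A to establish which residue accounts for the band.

**1. What should she predict for S58A?**

The induced band should disappear. Ser58 responds to insulin, fits the antibody's motif and is the only phosphorylated residue in a map with no gaps.

**2. When would one substitution be insufficient, and does that apply here?**

A band tends to survive when the stimulus phosphorylates several sites with upstream basic residues. Akt-substrate antibodies can recognize such sites even without an arginine at −5, so combined mutations may be needed. Her complete map shows no other phosphosite that could carry the signal. The single mutant is therefore the right experiment.

**3. How should she run and read that experiment?**

She should recover wild type and S58A from cells with and without insulin, blot them together and divide each phospho-signal by total recovered protein. She then divides the mutant's insulin-minus-basal value by the corresponding wild-type difference. A fraction near zero, with good recovery of the mutant, supports assigning the induced band to Ser58.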